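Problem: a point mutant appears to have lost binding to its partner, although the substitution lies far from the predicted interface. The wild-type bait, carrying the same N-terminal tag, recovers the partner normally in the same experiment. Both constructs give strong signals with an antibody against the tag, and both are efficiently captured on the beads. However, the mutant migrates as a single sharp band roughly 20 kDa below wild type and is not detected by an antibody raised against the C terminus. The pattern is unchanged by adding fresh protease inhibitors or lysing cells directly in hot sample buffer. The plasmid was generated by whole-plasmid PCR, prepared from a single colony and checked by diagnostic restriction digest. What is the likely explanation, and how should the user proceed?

The mutant is most likely truncated by a premature stop or frameshift introduced during mutagenesis. Losing roughly 180 C-terminal residues would preserve tag capture but could remove the binding region. The hot lysis result argues against proteolysis after extraction, and a digest would miss a small error.

- Sequence the whole plasmid, looking closely at the primer region for insertions, deletions or an unintended stop.
- If it is faulty, sequence three or four more colonies. Failing that, remake it with purified primers and a high-fidelity polymerase.
- If it is correct, consider cleavage inside the cell or cryptic splicing. RT-PCR checks splicing, and a different substitution may avoid either.

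Repeat the pulldown once the mutant runs at full length and reacts with both antibodies. Until then, you cannot assign this residue a role in binding.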